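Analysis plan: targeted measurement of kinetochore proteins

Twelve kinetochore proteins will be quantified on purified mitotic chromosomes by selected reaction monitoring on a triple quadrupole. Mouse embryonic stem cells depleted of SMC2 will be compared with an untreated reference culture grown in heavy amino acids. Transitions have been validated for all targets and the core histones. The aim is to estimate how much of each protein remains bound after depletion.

An isotope ratio reflects how many chromosomes survived purification as well as what each carried, however selective the instrument. Condensin-depleted chromosomes seem fragile, so adding reference cells before lysis could roughly halve every target's ratio, and histone scaling alone may not restore them.

We will therefore isolate sample and reference chromosomes independently, quantify DNA with PicoGreen, and blend equal DNA masses. After confirming balanced core histones, we will report log2(R_target/R_H4), where R is depleted/reference. Because fragility is unproven in these cells, we will also record DNA yield per mitotic cell.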